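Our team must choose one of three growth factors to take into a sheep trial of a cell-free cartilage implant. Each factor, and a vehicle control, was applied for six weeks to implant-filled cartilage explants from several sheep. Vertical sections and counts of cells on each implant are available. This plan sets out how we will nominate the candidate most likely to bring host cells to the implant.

Counts alone will not decide the nomination, because eroding cartilage appears to release cells and a protective factor could rank last. Every counted section will receive a blinded surface grade, from 0 (smooth) to 3 (completely lost). Using one summary per explant, we will compare counts overall and at similar grades, where these overlap. We will favor higher colonization without greater erosion, and will not reject a factor for low counts beside preserved cartilage. Evidence is mixed and this matching is unvalidated, so we will first check whether our counts track erosion.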